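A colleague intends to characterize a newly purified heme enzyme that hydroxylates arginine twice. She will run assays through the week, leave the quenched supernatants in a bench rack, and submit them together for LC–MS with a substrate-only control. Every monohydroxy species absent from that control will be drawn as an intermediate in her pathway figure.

The week in the rack is the weak point. At room temperature, that is long enough for these supernatants to lose all their Nδ,Nω-dihydroxyarginine while gaining monohydroxy signal. Her oldest samples will understate double hydroxylation, and her control cannot warn her because it holds no product to decay. If the Nω isomer arises by breakdown, as is the better bet, her figure would also place it on the wrong side of the final product.

She should split one fresh, protein-free supernatant into sealed replicates with an internal standard. One set should be analyzed straight away, another after standing for the length of an assay, and the last after a week. MS/MS fragments matched to synthetic standards will let her follow the coeluting isomers individually.

The middle set matters most. An isomer that grows enough by then to explain its fresh level, as dihydroxyarginine declines, should be marked as likely breakdown. Otherwise, she should seek direct formation early in the reaction.

She should drop the weekly batch, try a brief, fixed wait before each injection, and draw the figure after this check.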